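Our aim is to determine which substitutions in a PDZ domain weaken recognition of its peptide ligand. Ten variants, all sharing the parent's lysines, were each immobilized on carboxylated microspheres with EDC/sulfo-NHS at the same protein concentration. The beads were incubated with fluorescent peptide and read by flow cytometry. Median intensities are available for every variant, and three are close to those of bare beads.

We will first remeasure every domain, parent included, anchored through the same site. Each will receive a terminal Avi-tag away from the peptide groove, be biotinylated with BirA, and be freed of excess biotin. We will load one streptavidin bead lot equally and compare background-subtracted intensities with the parent's.

Shared lysines do not ensure comparable amine coupling, since other substitutions may change yield or orientation and darken a working domain. This concern is extrapolated from limited liposome evidence. We will therefore call a variant impaired only if its deficit survives defined attachment.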